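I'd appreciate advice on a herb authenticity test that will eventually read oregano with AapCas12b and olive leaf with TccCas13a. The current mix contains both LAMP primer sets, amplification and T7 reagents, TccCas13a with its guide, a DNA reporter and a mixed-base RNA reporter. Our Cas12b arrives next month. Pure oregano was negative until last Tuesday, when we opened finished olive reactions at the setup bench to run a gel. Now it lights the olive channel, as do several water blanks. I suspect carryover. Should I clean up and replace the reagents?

Yes, treat this as carryover. Oregano lighting the olive channel could have another explanation in a tube containing activated AapCas12b, which can cut mixed-base RNA reporters. Your tubes contain no Cas12b, so that cause is excluded. Positive blanks appearing just after amplified products were opened fit ordinary contamination.

1. Discard the opened water, primer and master mix aliquots, along with any oregano extract handled at that bench.
2. Clean surfaces and compatible equipment with freshly diluted bleach, then wipe them with water.
3. Assemble reactions in a clean area with dedicated pipettes and filter tips. Keep finished tubes closed, or open them only in another room.
4. Run several blanks, freshly extracted oregano and an olive positive control, adding the olive DNA last. Resume when only the olive control lights up.

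These results give you no reason to change the reporter or the Cas13a. When AapCas12b joins the mixture, include an oregano-only reaction and check the RNA channel again, since some labs see interference between these enzymes and others do not.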